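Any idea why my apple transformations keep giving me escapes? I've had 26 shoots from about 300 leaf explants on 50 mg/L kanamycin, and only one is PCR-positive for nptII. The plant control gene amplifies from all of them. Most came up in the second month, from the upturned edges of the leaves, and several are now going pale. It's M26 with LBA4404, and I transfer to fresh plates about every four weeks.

Most likely those shoots aren't getting enough kanamycin. Upturned edges lose contact with the medium, so untransformed cells there can regenerate, then pale as the drug reaches them. Four weeks between transfers probably adds to this as plates dry and explants curl. Escapes are common in apple, and your control gene argues against bad DNA.

Next time, cut the leaves into strips 3 to 5 mm wide and press them gently onto the medium. Transfer every two weeks, splitting and flattening any that curl.

The other possibility is that 50 mg/L is too weak in your conditions. Run uninoculated strips on 0, 25, 50, 75 and 100 mg/L for eight weeks, with your usual gelling agent and Agrobacterium-killing antibiotic. If flat pieces regenerate at 50, use the lowest dose that stops them. Otherwise keep 50, since higher doses can cost you real transformants.

Move the existing shoots individually onto fresh kanamycin, and only retest those making new green leaves after a month. Rooting on 25 to 50 mg/L, beside an untransformed control, is a useful second screen.

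Keep a backup of your positive off selection, and retest young leaves for nptII and a vir gene, since lingering Agrobacterium can give a false positive. If it looks chimeric, regenerate again from its leaves on kanamycin.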